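A peptide chemist would naturally assume that an unmodified substrate means an inactive enzyme. Yet the ring-forming enzyme ProcM can fail on a peptide bearing a FLAG detection tag, possibly because of its charge, and succeed with a more neutral tag.

Microscopists face a related trap. The fluorescent label mNeonGreen gathers into dots in worm nerve cells, probably as aggregates, which can pass for genuine structures. Each observation partly reflects the label used to obtain it.

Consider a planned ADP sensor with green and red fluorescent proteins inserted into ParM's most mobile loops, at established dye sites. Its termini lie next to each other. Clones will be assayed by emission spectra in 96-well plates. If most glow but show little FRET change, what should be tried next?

As before, the measurement depends on passengers that may interfere with their carrier. Like FLAG, the inserts probably prevent a normal event, here proper folding or closure. Like the dots, their glow is no proof of native behaviour. ParM could be discarded unfairly. Exchanging tags helps in those cases, but another fluorescent protein would be just as large.

The next library should therefore change sites, since dye positions may not accommodate entire proteins. ParM's almost motionless termini can be more productive, probably by rotating the fluorophores, although this colour pair needs testing. Fuse available native and circularly permuted donors and acceptors to the ends in every combination. Retain clones in which ADP reproducibly raises one emission peak and lowers the other.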